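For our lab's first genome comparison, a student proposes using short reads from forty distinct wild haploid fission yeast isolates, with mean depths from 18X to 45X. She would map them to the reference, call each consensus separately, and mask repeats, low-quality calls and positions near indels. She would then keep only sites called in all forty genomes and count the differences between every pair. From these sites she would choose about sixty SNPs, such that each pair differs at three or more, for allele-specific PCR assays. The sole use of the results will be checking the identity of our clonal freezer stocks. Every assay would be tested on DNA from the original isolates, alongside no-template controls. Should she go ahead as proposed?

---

Let's see what happens to a real difference between two isolates on its way to becoming an assay. It first has to be read, and 18X is the thinnest coverage. These are haploids, so there are no heterozygotes to miss, and that depth should give sound calls over most unique sequence. Calling each genome separately could mislead if missing data became reference bases, but she masks poor calls and requires a call in all forty.

That requirement does throw sites away, especially in the shallower genomes and in regions far diverged from the reference. Could too few remain? From general knowledge, the genome is about twelve million bases, and unrelated wild isolates usually differ at thousands of positions. Even heavy losses should leave ample choice for sixty markers. The surviving sites will lean towards conserved regions, which would matter for estimating divergence, but an identity marker only has to be correct and discriminating.

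I do wonder about close relatives, because wild collections can contain nearly identical strains. But she counts differences for every pair before choosing markers, so any pair unable to meet her minimum would be obvious before primers are ordered. Her design already exposes that problem.

Next the SNP has to work in a tube. A false variant from a collapsed repeat or a misaligned indel should mostly have been masked. Anything that slips through, or any primer that amplifies both alleles, should show up when she tests the original isolates against their expected genotypes. The no-template controls cover reagent contamination and primer artefacts.

Finally, the assay meets a freezer stock. Clonal propagation is very unlikely to mutate one of sixty particular bases, and with at least three differences between isolates, one bad call cannot turn one identity into another. The panel would miss new mutations elsewhere, but she is only asking which isolate is in the tube.

I'm confident that what this pipeline loses does not matter for that purpose. Yes, she should go ahead as proposed.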